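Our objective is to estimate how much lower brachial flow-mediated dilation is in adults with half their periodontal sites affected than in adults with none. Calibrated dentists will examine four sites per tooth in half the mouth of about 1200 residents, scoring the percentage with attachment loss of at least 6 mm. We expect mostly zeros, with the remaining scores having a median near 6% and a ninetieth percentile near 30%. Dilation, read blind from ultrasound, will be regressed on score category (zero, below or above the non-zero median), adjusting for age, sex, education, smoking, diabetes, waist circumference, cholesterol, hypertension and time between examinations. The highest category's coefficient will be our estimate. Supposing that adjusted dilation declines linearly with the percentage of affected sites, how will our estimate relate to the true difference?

The highest category's coefficient responds to the adjusted difference in mean dilation between its members and those scoring zero. Under a linear relationship, that equals the slope multiplied by the category's mean score. It matches the target only if those members average 50% of sites affected.

They will average much less. The category starts at about 6%, and since the ninetieth percentile of non-zero scores is near 30%, four fifths of its members lie between 6% and 30%. If those average roughly 14% and the remaining fifth roughly 45%, the category mean is about 20%. The coefficient therefore compares about 20% with zero, while the objective concerns 50% against zero.

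The 6 mm threshold and the grouping might also be suspected of creating a trend. If dilation were unrelated to disease after adjustment, however, all three categories would have the same expected dilation, wherever the cuts fell. With a true linear decline they remain correctly ordered. Milder disease in the zero group is consistent with the target, provided that affected means at least 6 mm of loss.

Half-mouth examination could hide some signal, since at most about 56 sites are sampled and a few affected people will score zero. This shifts group means by perhaps a point or two, which is small beside the gap between 20% and 50%.

The estimate should thus have the right sign but be only roughly 40% of the true difference. A true deficit of 1 percentage point of dilation would appear as about 0.4, and a larger sample would not close the gap. The remedy is to enter the score as a continuous variable with the same covariates, and multiply the slope per percentage point and its confidence limits by 50. Few participants will score near 50%, so that estimate will lean on the assumed linearity.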